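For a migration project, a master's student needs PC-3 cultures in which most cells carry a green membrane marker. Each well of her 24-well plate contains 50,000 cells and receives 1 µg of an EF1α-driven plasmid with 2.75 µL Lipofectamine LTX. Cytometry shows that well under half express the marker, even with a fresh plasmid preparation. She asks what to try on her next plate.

**1. Why might adding plasmid fail to help?**

PC-3 usually takes up plenty already. It also senses foreign DNA strongly, and the resulting defenses probably inhibit expression. Her present dose could be about ten times what is best, so reducing it may substantially increase the positive fraction.

**2. What should go on the next plate?**

She should run 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, always with 2.75 µL lipid. No well should get filler plasmid, because that too is foreign DNA and might erase the gain. After scoring positives, brightness and live cells on days one and two, she should keep the lowest dose at which performance plateaus. That is likely to be near 0.1 µg, but evidence across constructs is lacking.

**3. Would an improvement prove that innate sensing was responsible?**

It would not, because removing DNA also raises the lipid-to-DNA ratio and may improve the complexes. She can measure IFNL1 by RT-qPCR alongside a lipid-only control. A decline at lower doses would support the explanation without settling it.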